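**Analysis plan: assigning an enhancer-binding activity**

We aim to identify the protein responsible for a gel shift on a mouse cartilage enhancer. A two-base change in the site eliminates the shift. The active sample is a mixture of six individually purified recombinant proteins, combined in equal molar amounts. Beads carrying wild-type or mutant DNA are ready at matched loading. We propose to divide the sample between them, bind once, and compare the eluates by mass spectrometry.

**Design rationale.** A single parallel pull-down can fail with an extract, where numerous nonspecific DNA binders hide the factor and its traces on mutant beads make it look like background. In that setting, each supernatant is transferred to fresh beads of the opposite type, which preclears both halves and depletes the factor from the control. Our input consists of six known, purified proteins. There is no crowd of unknown binders to clear, and each protein can be assessed directly. We will therefore bind once, as proposed.

**Procedure.** We will adjust the mixture to gel-shift salt, add titrated poly(dI-dC), and incubate equal halves with the two bead types for about an hour in the cold. After identical washes, we will elute with increasing salt and locate the activity by gel shift. That fraction and its mutant counterpart will be submitted.

**Interpretation.** We will compare each protein's spectral counts between eluates, looking for enrichment on wild-type DNA. Enriched proteins will be tested singly and together, and accepted if they reproduce the mixture's shift and competition pattern.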